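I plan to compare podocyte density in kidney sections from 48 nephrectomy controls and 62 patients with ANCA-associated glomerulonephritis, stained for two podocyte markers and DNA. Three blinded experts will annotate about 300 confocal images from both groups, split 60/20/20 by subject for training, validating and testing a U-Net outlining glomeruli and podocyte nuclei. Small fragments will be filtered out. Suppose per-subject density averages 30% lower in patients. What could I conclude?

The first thing I would weigh is whether the network performs worse on diseased glomeruli, where crescents and scarring blur the boundaries. To create your whole difference, it would have to miss about three in ten podocytes that it would find in controls, or inflate patients' tuft volumes by about 43%. With expert annotations from both groups in training, that is unlikely, although a smaller bias is possible. Your roughly 60 test images, from held-out subjects, should expose an error that large when you compare predicted and manual densities by group. The fragment filter would likewise matter only if it removed many real nuclear profiles preferentially in patients, which the same comparison would reveal.

The other consideration is what density represents. Enlarged tufts lower it without any cell loss, and injured podocytes can lose marker expression, escaping both experts and network. Two markers reduce the latter problem without eliminating it. These possibilities affect the explanation for the deficit, and your outlines already let you examine tuft size.

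You could conclude that patients with ANCA-associated glomerulonephritis have about 30% lower density of marker-positive podocytes than nephrectomy controls, consistent with podocyte depletion and unlikely to be a segmentation artefact. Report podocyte number and glomerular volume alongside density to show how much reflects fewer identifiable cells and how much reflects enlargement. The comparison establishes an association with the disease, while leaving open whether depletion drives the injury or follows it.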